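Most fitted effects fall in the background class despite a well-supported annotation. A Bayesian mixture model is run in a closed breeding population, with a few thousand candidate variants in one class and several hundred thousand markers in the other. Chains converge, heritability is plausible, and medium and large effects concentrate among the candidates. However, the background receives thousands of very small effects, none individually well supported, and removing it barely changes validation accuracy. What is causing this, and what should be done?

The background effects may be signal leaking from the candidates, real polygenic signal, or both. Small effects are hard to locate, and long-range LD gives them many substitutes in the huge background. Either way, the candidates tag much the same haplotypes, so removing the background costs little.

- Leakage varies greatly, so simulate phenotypes on your genotypes, matching heritability, sample size and classes. Put all causal variants among the candidates, then increasing fractions outside, and refit replicates. If the all-inside case reproduces your counts, they establish neither missed loci nor complete capture. If it falls well short, real outside signal is likelier.
- Judge enrichment by inclusion rate and variance explained per variant in each class, rather than by counts. Leakage makes both conservative.
- Keep the background for inference, since dropping it pushes any outside signal onto the candidates.
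- For cheaper prediction, candidates alone are reasonable if accuracy and bias hold up in the youngest generation or held-out families.

To test the annotation itself, compare it with random sets matched for size, allele frequency and LD. Similar accuracy would mean that the candidates mainly predict by tracking relationships.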